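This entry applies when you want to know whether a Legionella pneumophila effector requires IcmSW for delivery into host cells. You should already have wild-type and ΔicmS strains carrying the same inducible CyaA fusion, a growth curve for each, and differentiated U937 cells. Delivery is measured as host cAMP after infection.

Harvest both strains in late exponential phase, without waiting for motility.

1. Add IPTG in early exponential phase and allow about 2.5 hours. Dot/Icm is already functional, so only the fusion needs supplying.
2. Collect while density is still rising and DotL blots look alike in both strains. Only the mutant degrades this coupling protein on entering stationary phase, so even matched stationary cultures can falsely suggest dependence.
3. Include RalF, because it needs no adaptors. If its export drops in the mutant despite equal expression, suspect DotL loss and collect sooner.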